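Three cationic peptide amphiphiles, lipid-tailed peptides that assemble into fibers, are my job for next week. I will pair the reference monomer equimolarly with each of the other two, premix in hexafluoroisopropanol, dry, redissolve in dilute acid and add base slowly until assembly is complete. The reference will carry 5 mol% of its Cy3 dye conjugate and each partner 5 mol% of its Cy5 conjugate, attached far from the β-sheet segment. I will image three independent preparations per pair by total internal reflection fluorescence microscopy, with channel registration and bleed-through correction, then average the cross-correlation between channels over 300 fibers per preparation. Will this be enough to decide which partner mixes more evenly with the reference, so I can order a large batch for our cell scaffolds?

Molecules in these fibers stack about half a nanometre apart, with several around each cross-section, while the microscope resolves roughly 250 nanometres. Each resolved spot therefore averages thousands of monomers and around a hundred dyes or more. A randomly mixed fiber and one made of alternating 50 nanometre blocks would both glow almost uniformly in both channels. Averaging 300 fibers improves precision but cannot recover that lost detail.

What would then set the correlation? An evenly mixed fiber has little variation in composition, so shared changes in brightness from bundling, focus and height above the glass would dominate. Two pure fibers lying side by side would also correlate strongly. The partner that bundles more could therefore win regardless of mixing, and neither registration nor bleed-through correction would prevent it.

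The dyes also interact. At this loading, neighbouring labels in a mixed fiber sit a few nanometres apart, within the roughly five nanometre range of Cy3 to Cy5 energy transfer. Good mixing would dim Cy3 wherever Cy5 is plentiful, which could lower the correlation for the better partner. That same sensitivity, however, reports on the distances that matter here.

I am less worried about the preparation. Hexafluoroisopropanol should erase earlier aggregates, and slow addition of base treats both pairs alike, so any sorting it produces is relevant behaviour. The labels are harder to excuse. They are a minority of the material, yet they supply all of the signal, and Cy5 sits on a different peptide in each comparison. Its bulk and hydrophobicity might draw one partner towards the reference more than the other, which would bias energy transfer too.

Argument only makes that a suspicion. It took experiments to show that apparent mixing can change with which monomer carries which dye, even with sparse, remote labels. The evidence is thin and gives no general direction. Swapping dyes would reveal it, while unlabelled fibers would avoid it, along with the resolution and bundling problems of imaging.

I am fairly sure the planned correlation is not enough. I would rank unlabelled, fully assembled mixtures by two measurements. Departure of circular dichroism from the weighted average of the pure fibers suggests mixing, provided their signals differ. So does convergence of the two monomers' hydrogen/deuterium exchange rates, followed by mass spectrometry. Order when both favour the same partner, treating the ranking as qualitative.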